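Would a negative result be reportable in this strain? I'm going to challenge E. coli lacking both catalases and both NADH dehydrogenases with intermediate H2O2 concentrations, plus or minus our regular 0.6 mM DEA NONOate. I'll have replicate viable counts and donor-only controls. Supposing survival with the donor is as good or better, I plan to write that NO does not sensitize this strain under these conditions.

Yes, that reading would stand. The case in which 0.6 mM misleads is a mutant missing only its catalases. At 0.2–0.75 mM H2O2, those cells are sensitized by 0.06 mM donor but not by ten times as much, so testing only the regular dose overlooks a pathway that runs through blocked respiration and Fre, a flavin reductase.

Your strain also lacks both NADH dehydrogenases, and that changes the answer. It is hypersensitive to peroxide by itself, and at intermediate H2O2 levels both 0.06 and 0.6 mM donor protect it. Going tenfold lower would not uncover hidden sensitization.

Analyze the counts normally. Calculate the surviving fraction for each agent alone, take their product, and compare the combined treatment with it. Only a shortfall larger than the variation among replicates counts as sensitization, and you should expect better survival instead. Keep your statement tied to this genotype and peroxide range, since it doesn't show that catalase is NO's only target. Run the experiment with your regular dose.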